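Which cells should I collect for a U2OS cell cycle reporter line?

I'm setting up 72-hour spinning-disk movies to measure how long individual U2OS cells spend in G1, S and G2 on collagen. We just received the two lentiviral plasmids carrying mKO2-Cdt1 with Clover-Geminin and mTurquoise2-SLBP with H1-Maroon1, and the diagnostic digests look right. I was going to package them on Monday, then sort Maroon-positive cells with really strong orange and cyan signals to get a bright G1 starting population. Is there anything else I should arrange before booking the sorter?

**Accepted answer**

Postpone the packaging and delete H1-Maroon1 first. U2OS cells can proliferate poorly when they stably express it from a lentivirus, so selecting for Maroon risks changing the very durations you are timing. It only adds a view of mitotic condensation. You can call G1, S and G2 without it.

Also drop the bright orange and cyan gate. Geminin-low cells at the top of both Cdt1 and SLBP look like excellent G1 expressers, but many are quiescent or senescent and will divide late or never.

Here is the order I would work in.

1. Check your map, then digest the SLBP plasmid with EcoRI to release the fusion. Recover the backbone from a gel, close it with ligase and sequence the junction.
2. Give that vector SV40-driven neomycin resistance and the other SV40-driven hygromycin resistance, using their MluI sites. You need drugs because every color left comes and goes.
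3. Package each alone, co-transduce, and select for four to seven days. Try about 200 µg/mL G418 plus 150 µg/mL hygromycin, refined by kill curves.
4. Bring unsynchronized cells to the sorter no sooner than 48 hours after a split. On a Geminin versus SLBP plot colored by Cdt1, collect the cycling trajectory. Cycling G1 cells are Geminin-low with moderate SLBP and only modest Cdt1. Geminin climbs through S to its G2 maximum, and SLBP fades approaching mitosis.
5. Set the exclusion boundary using a parallel stained dish. The unwanted cells have large nuclei, little Ki67 and abundant p21.
6. Freeze promptly, and swap in thawed, re-sorted cells within a month.
7. Record a full 72-hour pilot. Merge the three channels for segmentation, subtract perinuclear ring background, and review divisions by eye because nuclei can drop out at cytokinesis.

Finally, confirm parental-like growth and check your gates against DNA content. The case against the fusion rests on little evidence and may not extend to other lines. If you need condensation later, compare growth with and without your chosen chromatin marker.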